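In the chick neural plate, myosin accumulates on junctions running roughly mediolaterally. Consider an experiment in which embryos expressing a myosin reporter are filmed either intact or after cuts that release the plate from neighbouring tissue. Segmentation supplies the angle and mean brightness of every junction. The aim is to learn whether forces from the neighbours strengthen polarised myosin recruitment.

Cutting can change where junctions point as well as what they carry. Scoring enrichment along the mediolateral axis confuses these effects: a cell turned 30° away loses half its score with its myosin unchanged.

Begin with stage-matched movies of comparable reporter expression and exposure. Describe each cell at each time by fitting I(θ) = m + a·cos2θ + b·sin2θ, where I is junction brightness and θ is the angle from the head-to-tail axis. Its unprojected amplitude is A = √(a² + b²). Always take this root cell by cell, because pooling a and b makes the answer depend on alignment again.

Compare embryo averages of A and its rate of increase, with confidence intervals. Then examine the absolute deviation from the mediolateral axis, |δ| = |½·atan2(−b, −a)|. A difference in the projected score, A·cos2δ, without one in A indicates reorientation.

Laboratories disagree about force-driven recruitment, so test it in your tissue by asking whether stretching junctions gain myosin density faster than unstretched controls of the same age.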